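Anyone plating adrenal tumour cells in a gel dome would expect the organoids to grow inside it. In fact, cells crawl out and form organoids beyond its edge, so sampling the dome alone can make a productive well look empty.

Likewise, washing out a mouse lung seems a fair way to count inflammatory cells. Yet long mineral fibres can give modest counts amid severe injury, possibly because cells stay in congested tissue. Both measurements omit a place where the target can be.

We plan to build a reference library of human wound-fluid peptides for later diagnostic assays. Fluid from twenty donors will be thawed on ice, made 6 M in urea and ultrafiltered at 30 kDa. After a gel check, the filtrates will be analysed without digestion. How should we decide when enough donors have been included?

Look for the fraction that nobody examines: target residing there is missed in sample after sample.

| Case | Examined | Left behind |
|---|---|---|
| Organoids | Dome | Growth on the well floor |
| Lung | Wash | Possibly trapped cells |
| Wound fluid | Filtrate | Peptides probably bound to protein or membrane |

New donors could therefore stop adding peptides while the library was still incomplete.

The other cases call for looking in the neglected place, whereas here you improve what passes through. Urea-only filtration gives poor peptide recovery, and either 0.05% RapiGest or 0.1% trifluoroacetic acid raises band numbers and identifications. Add it 30 minutes before spinning 100 µL of fluid in 300 µL of 8 M urea. Select the additive by unique peptide count, and only then plot new peptides against donors. Treat a sparse urea-only gel as a reason to re-extract that donor's fluid.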